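Dear colleague,

Cell biologists naturally suppose that a little stain is harmless. Yet even low doses of SiR-actin, which marks the cell's skeleton, can make living cells bulge, probably by stabilising their filaments. The shapes being measured are then partly the stain's doing.

Botanists face something similar with MitoTracker Red, which can make mitochondria appear elongated, possibly by changing their membrane voltage. Stained controls agree nicely because they all share the bias. In neither case does uniform staining guarantee a natural baseline.

Now for your plan.

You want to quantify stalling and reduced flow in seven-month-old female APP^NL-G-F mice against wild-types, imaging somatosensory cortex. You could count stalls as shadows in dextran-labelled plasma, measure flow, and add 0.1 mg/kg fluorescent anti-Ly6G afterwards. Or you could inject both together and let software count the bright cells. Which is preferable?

Injecting together also puts a probe on the working parts, where it may change their behaviour. Your antibody is the stain and neutrophil stalling is the shape. Here, though, mainly one group stands to change, since wild-types have few stalls, so the gap could narrow.

Choose the shadows. This dose leaves neutrophils circulating but can raise flow in amyloid mice alone, probably by weakening adhesion, and you would be reporting a partly rescued deficit. Take flow and stall counts before labelling. Experience varies among laboratories, so check by repeating both measurements afterwards in each genotype, with isotype-injected mice for comparison.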